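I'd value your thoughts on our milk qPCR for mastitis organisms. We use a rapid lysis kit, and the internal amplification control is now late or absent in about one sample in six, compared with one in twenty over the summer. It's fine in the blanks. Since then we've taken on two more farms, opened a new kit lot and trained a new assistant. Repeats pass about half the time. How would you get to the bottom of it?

My first suspect is inhibitory milk from the new farms, though repeats passing could also mean variable handling. Start by tabulating failures by farm, operator, lot and date.

- Clustering by farm suggests clots, blood, high cell counts, colostrum or preservative. Check collection practices, and dilute or column extract those samples.
- Clustering by operator suggests fat or debris carryover. Watch both people work, and standardise fat removal and supernatant transfer.
- Clustering by lot suggests poorer inhibitor tolerance, which clean blanks won't reveal. Request a replacement.

If these overlap, split six troublesome and six good milks between both operators and both lots, running lysates neat and 1:5. Control recovery on dilution confirms inhibition, provided the control goes into the mix. Meanwhile, report negatives with failed controls as invalid. Very strong positives can simply outcompete the control.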